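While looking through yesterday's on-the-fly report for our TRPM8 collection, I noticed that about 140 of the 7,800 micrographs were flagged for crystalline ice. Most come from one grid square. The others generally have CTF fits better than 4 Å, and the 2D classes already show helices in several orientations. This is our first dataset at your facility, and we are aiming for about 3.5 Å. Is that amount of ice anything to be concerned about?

No, that is nothing to worry about. It comes to only 1.8% of your micrographs, which is routine, and clustering in one square points to a local patch of poor vitrification. CTF fits better than 4 Å and helices in several orientations are encouraging for a 3.5 Å target.

Exclude the flagged images and carry on with the roughly 7,660 remaining:

- Glance through the other micrographs from that square, and drop any with a sharp ring or spots near 3.7 Å in the power spectrum.
- Curate the rest gently, with a CTF fit cutoff around 5 Å and removal of obvious motion or ice thickness outliers.
- Keep rare views during 2D cleanup, then sort particles by ab initio reconstruction and heterogeneous refinement. Check the map in C1 before imposing C4.
- Use non-uniform refinement, which helps with the micelle or nanodisc, followed by CTF refinement and per-particle motion correction.

Your final resolution will depend much more on particle homogeneity and angular coverage than on those 140 images. In TRPM8, the transmembrane region is often less well resolved than the cytoplasmic domains, so if it lags, try focused classification and local refinement there.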